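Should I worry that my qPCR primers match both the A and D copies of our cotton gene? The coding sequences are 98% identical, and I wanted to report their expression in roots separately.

Yes, if you want separate values. Primers that match both copies will report their combined expression, so any data you already have are usable only as total A plus D.

At 98% identity you should still have about 20 differences per kilobase to work with. Align the two transcripts and look first at the 3' UTRs, which usually diverge more and may contain useful indels. Put a distinguishing base at the very 3' end of one primer, ideally both, and aim for products of 80 to 200 bp. If you only have one SNP, a deliberate mismatch at the third base from that end often improves discrimination. Confirm the differences in your own cultivar, and check the primers against the whole genome for paralogues.

Test each pair on equal amounts of cloned or synthetic A and D template, using an annealing gradient of about 58 to 66 °C. You want 90 to 110% efficiency and the wrong copy appearing at least seven cycles later. A single melt peak doesn't prove specificity. Use standard curves to compare the copies, since raw Cq values from different pairs aren't directly comparable.

If they won't discriminate, use your shared primers for the total and deep sequence a cDNA amplicon spanning a SNP for the ratio. Include genomic DNA, which should give about 1:1.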